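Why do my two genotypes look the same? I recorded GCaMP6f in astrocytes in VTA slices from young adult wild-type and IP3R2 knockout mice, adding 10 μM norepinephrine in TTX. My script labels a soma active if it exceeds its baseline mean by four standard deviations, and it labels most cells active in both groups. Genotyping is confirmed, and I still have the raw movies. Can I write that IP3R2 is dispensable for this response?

Not from those labels, because a modest plateau and a huge oscillation both clear your threshold. Although deleting IP3R2 largely silences somata elsewhere, VTA astrocytes can go on releasing stored calcium, probably through other IP3 receptors.

Open the wild-type movies first and verify that the rise follows drug arrival. This matters because labs get conflicting results here, from almost universal activation to no clear response, and the reason is unknown.

Then reanalyze both groups. Use each cell's pre-drug fluorescence as F0 in (F − F0)/F0, since a sliding baseline can subtract a plateau away. Set each slice's onset where the whole-field signal passes its baseline mean plus two standard deviations. Extract each soma's maximum and area under the curve over the next 60 seconds, and plot the genotypes on identical axes. Skip peak frequency, as knockout peaks cannot be separated reliably.

You may find sustained knockout signals with about a third of the height and half of the area. Those guides have limited support, so let your own ratios decide what you write.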